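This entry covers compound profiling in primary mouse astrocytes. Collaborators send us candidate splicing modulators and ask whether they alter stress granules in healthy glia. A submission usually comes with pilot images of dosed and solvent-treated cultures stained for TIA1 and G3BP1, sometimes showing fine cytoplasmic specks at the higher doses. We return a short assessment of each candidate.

1. Titrate dose and duration first, because the supporting evidence comes from human cancer cells and may not transfer to astrocytes.
2. Always run candidate and solvent both with and without arsenite, starting at 0.25 mM for the closing 30 minutes. This is the essential comparison. Blocking splicing can prevent granule assembly, and resting cultures have too few granules to reveal that.
3. Record granule area and percentage of positive cells at several pretreatment times, since granules may shrink before disappearing. Nest areas within culture preparations.
4. Profile any specks for eIF3b, eIF4B and RPS6 beside arsenite granules. TIA1, G3BP1 and even poly(A) RNA also collect in other bodies.
5. Test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), which respectively dissolve and prevent canonical granules. Measure phosphorylated over total eIF2α.
6. Interpret steps 4 and 5 jointly, as noncanonical granules can fail individual tests. Report specks that fail throughout, as madrasin's do, as "stress-like granules", and state separately whether the candidate impairs assembly under stress.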